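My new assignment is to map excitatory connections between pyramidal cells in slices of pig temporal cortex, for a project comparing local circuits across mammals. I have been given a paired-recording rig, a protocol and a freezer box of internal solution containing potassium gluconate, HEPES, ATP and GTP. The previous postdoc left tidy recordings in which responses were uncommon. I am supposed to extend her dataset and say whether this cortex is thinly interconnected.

Before extending the dataset, I need to know whether recording changes the answer. In rat CA3, pipette ATP and GTP appear able to hide most connections, perhaps because solution spills on the way to the cell. Tidy traces would not reveal suppression that preceded them, and neither would healthy inhibition. The evidence is narrow and the mechanism unproven, so pig cortex needs its own test.

Most of my effort will go into making a second internal without either nucleotide and alternating the two between separate slices. I will match age, temperature, area, layer and soma distance, use gentle pressure with few approaches, and check whether responses run down. Telling 1% from 4% takes about 500 directions per solution, and I will recalculate that if our baseline differs.

For each solution, the rate is connections divided by tested directions. I will divide the nucleotide-free rate by the standard rate and put intervals on all three that allow for clustering by pig. A ratio clearly above one suggests masking. A tight interval around one argues against it, while a wide one settles nothing.

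I will also reconstruct filled cells, because frequent axon-to-dendrite contacts between unresponsive partners would make slicing damage a poor explanation.

If we can express a soma-targeted voltage indicator sparsely, I will image at 1 kHz at room temperature, using only cells with ten or more spontaneous spikes. Each target's spike-triggered average gets scaled to its own spike height. A connection must begin within about 2 ms, rise quickly, decay slowly, be absent in unconnected neighbours and disappear with AMPA receptors blocked. I will remove noisy directions and optical cross-talk, likeliest within 50 µm, from both counts, and expect to overlook weak inputs.

Meanwhile, the inherited figure goes into the species table only as a detection rate, with its solution stated beside it.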